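When a monkey chooses between juices, its neurons can track several related values. Analysts who cluster the responses and keep the best-scoring set of variables tend to find too few, probably in part because correlated variables blur into one cluster.

Purified lentiviral delivery vectors look several times too wide by light scattering, because particles stick together, probably by their sugars. Adding serum can disperse them. The mechanisms differ, but each method reports several things as one.

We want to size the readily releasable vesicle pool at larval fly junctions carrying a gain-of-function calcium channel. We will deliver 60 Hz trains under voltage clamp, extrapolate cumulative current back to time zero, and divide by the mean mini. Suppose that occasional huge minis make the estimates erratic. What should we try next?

The calculation depends on a reference event being indivisible. If it conceals several units, every count based on it falls short.

- The merged cluster or clump corresponds to a mini, which here probably can contain several vesicles.
- The oversized particle corresponds to an exaggerated quantum.
- The missing variables correspond to vesicles missing from the pool, suggesting a false storage defect.

Blockers are no equivalent of serum, however. Tetrodotoxin or calcium removal abolishes the giants, yet the remaining minis can stay enlarged, so estimates could become steadier while remaining wrong.

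Get the divisor from rare evoked release. Reduce calcium for each genotype separately, to 0.1 mM or less if necessary, until about four stimuli in five fail. From about 100 successes, locate the first amplitude peak above the failures, and divide the extrapolated current by that value, measured at the same holding potential.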